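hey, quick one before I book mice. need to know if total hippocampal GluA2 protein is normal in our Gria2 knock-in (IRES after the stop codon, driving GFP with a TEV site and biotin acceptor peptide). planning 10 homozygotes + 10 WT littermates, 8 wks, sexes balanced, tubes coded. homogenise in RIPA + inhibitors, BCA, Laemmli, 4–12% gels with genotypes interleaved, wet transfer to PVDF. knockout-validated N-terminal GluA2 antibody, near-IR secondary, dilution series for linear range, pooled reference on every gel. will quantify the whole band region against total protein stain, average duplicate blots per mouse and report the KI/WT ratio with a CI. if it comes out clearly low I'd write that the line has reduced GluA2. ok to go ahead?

The first thing to settle is which protein this allele makes, because a blot comparison assumes that the target extracts, transfers and binds antibody equally in both genotypes. A tag fused to GluA2 could upset that. Here, though, the stop codon comes before the IRES, so GFP is translated separately, carrying the TEV site and biotin acceptor peptide with it. GluA2 should keep its native sequence, size and N-terminal epitope. We also use no streptavidin, so biotinylation should not contribute any signal.

The insertion could still alter the transcript's stability, processing or translation, since it changes the 3′ untranslated region. That could well lower GluA2, but it would be a real reduction and exactly what we want to detect. Using homozygotes means that no wild-type allele dilutes the effect.

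Extraction deserves a look, because some receptor sits in postsynaptic densities that resist mild detergents. RIPA is reasonably effective for AMPA receptors, however, and to mislead us the genotypes would have to differ substantially in the fraction left behind. With an unchanged protein and an intact C-terminal tail, we have no specific reason to expect that. Differences in glycosylation could shift or broaden the band, but quantifying the whole region captures those forms.

On detection, knockout validation addresses cross-reaction with related subunits, and the dilution series guards against saturation. GFP should contribute negligibly to the total protein stain, while interleaving and the pooled reference handle variation within and between gels. Averaging duplicates leaves the mouse as the unit, so the interval describes the comparison we care about.

I would go ahead as planned, and I am fairly confident, because the risk of a genotype-specific measurement artifact looks low. If the ratio is clearly low and its interval excludes one, we can write that homozygotes of this line have reduced total hippocampal GluA2 at eight weeks. If it lands near one, the interval will tell us how large a deficit remains plausible.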